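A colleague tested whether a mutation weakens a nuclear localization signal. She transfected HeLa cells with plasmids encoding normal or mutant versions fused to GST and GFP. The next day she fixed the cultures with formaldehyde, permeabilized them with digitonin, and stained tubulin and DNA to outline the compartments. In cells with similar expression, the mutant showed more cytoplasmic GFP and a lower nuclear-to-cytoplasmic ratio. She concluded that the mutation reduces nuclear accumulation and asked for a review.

A hasty verdict would dismiss the cytoplasmic GFP as background and throw away a real localization defect. The combination of GST and digitonin invites that mistake. When recombinant cargo is added to unfixed, permeabilized cells, it can attach to cytoplasmic remnants and depress the ratio. In that setting, it is worth adding 0.01% Triton X-100 during transport and verifying that nuclei remain sealed.

Here, however, the cells made the protein themselves and were fixed before they met digitonin. All transport took place in intact cells, and no cargo solution was ever applied to remnants. The cytoplasmic GFP represents protein that was there at fixation, so her ordinary analysis is appropriate and needs no additive.

She should keep the DNA mask for the nucleus and use the tubulin outline, minus that mask, for the cytoplasm. After subtracting the corresponding intensities of untransfected cells, she should divide mean nuclear GFP by mean cytoplasmic GFP, leaving out saturated cells. Provided the difference holds across independent transfections at matched expression, her conclusion stands.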